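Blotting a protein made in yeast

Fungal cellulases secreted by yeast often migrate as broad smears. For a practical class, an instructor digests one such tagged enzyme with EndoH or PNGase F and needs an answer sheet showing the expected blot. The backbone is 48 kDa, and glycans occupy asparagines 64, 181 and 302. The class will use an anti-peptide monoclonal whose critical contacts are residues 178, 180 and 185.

Check the entire epitope span for occupied sites before drawing any band. Here, 181 falls between the contacts. PNGase F leaves aspartate at that position, and the extra charge could abolish binding despite better exposure of the peptide. Show that lane as a dashed 48 kDa outline, captioned "present, but may escape detection." EndoH trims yeast's high-mannose glycans without converting the asparagine, so draw a probable band near backbone size. Because this forecast rests on scant evidence, try it before class alongside a tag blot and a protein stain.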